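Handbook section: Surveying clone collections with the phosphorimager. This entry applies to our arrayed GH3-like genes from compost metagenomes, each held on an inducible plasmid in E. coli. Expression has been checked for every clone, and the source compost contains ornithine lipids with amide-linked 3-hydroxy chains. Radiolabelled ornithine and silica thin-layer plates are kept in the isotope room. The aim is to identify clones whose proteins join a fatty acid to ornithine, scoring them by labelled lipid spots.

1. Start with crude lysates, because labelling living cells can miss active enzymes entirely.
2. Give each clone separate palmitate and 3-hydroxypalmitate reactions, sonicating the acids in Triton X-100 to disperse them. The expected hydroxy acid may barely register, although that evidence comes from one enzyme.
3. Add 5–10 mM ATP and 10 mM MgCl₂ to drive adenylation, with 35 µM labelled ornithine in 50 mM Tris, pH 8.
4. After 30–60 minutes at 30°C, extract and run the lipids. To exclude background, score only spots that require the gene, ATP, magnesium and fatty acid.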